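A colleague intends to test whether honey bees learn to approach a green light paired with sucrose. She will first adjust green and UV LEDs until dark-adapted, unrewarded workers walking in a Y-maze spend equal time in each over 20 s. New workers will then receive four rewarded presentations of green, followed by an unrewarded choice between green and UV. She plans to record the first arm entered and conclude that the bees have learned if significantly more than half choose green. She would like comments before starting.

A bee's time in an arm builds up from entering it and then staying, while her first choice records only one entry. The two measures disagree for these lights. With UV and green matched on time, about two thirds of untrained bees enter green first. When both colours are new, UV overtakes around halfway and the totals finish level. The proposed test could thus declare learning in bees that have learned nothing. I recommend these changes.

1. Fix first entry as the main score and 20 s as the trial length before touching the LEDs. Define the line a bee must cross, and alternate the colours between sides.

2. Calibrate on first entry. Hold green steady and test several UV intensities in separate groups. Try brighter UV first, although it is not a proven cure and may produce excess time in UV.

3. Confirm the best ratio in fresh workers. Allow about 70 to 100, enough to detect a 2:1 bias. Examine first entries and second-by-second occupancy separately. If no ratio balances entries, use the closest and record its baseline.

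4. Add a control group that sees green four times, at the same intensity, duration and spacing, without the pairing with sucrose. Completely naive bees will not serve, since a few brief exposures alone reduce the time bees spend in a colour relative to a new one.

5. Test trained and control bees in mixed order on the same days, with the same dark adaptation.

6. Subtract the control proportion entering green first from the trained proportion, and give a confidence interval for that difference.

The control comparison matters most, because it remains valid even if the lamps cannot be balanced. Drop the test against one half, and conclude that the bees have learned if the trained group chooses green reliably more often than its equally exposed controls.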